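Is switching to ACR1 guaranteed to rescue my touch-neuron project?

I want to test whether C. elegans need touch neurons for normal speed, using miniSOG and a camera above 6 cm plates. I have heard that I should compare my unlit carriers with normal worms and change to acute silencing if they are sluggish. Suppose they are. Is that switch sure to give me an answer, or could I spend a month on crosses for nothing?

Best answer: It is a workable option, though no new line comes guaranteed. ACR1 in touch neurons slows crawling under green light but not red.

Check your baseline before making crosses. Touch-neuron miniSOG worms can crawl poorly in the dark, so lit and unlit siblings could match even when the neurons matter. This rests on just one strain, and other labs have mixed results. Compare dark carriers with transgene-free siblings and wild type, using hermaphrodites on food after 30 undisturbed minutes. The effect of losing touch is much smaller off food, and touch-insensitive males stay active. Include mec-4 mutants, which should be slow in a working assay. Normal dark carriers mean you can keep miniSOG, with lit noncarriers as a light control.

If your carriers trail either reference, make the switch. Keep ACR1 L4 larvae on 0.1 mM all-trans retinal for 16 hours, then compare 519 nm at 0.15 μW/mm² with 629 nm at 0.11 μW/mm². Run no-retinal and no-driver controls. Expect slowing specific to green light, retinal and the driver, and base your conclusion on that comparison.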